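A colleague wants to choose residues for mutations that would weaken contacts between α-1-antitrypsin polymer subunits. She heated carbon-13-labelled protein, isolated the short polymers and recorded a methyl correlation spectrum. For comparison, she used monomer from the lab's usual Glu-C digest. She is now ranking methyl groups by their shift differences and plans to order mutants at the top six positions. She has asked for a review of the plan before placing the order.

Hold the order until the ranking has been repeated against monomer cleaved with chymotrypsin. Glu-C opens the reactive loop at P5–P4, leaving the strand that enters sheet A four residues short. That alone moves methyl peaks near the base of the sheet by up to about 0.3 ppm. Those residues could top the list and look like a contact surface, so the mutants would be testing a feature of the reference. Chymotrypsin cuts at P1–P1′ and supplies the whole strand.

The revised plan should run as follows.

1. Set aside plenty of labelled monomer, since much of it will be lost as covalent complex with the enzyme. Try a small digest first.
2. Combine bovine chymotrypsin and antitrypsin at a molar ratio of about 1:1.5, and leave them overnight at 37 °C.
3. Stop the reaction with an inhibitor cocktail that covers serine proteases.
4. Separate the products by anion exchange in 20 mM Tris, pH 8.0, using 0–1 M NaCl. Keep fractions that show neither complex nor intact monomer on SDS-PAGE, and verify the cut by mass spectrometry.
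5. Record the spectrum in the polymer's buffer and at its acquisition temperature.
6. Carry over the Glu-C assignments, beginning with peaks within 0.05 ppm in ¹H and allowing larger moves only where the structure explains them.
7. Calculate Δδ = √[ΔδH² + (ΔδC/4)²] between the polymer and each reference, and map both sets onto the structure.

Strike off any candidate whose difference disappears with the new reference, because it was reporting strand length. Few may survive, as short heat-induced polymers closely resemble the fully inserted monomer. Even the survivors are only possible contacts, since these spectra describe subunit conformation and bear on the linkage indirectly.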